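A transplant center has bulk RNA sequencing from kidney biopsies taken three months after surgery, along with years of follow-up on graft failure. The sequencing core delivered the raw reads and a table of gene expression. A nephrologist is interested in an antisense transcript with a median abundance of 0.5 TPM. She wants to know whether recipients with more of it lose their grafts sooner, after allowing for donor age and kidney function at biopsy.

Start with how a table entry is made. Software assigns reads to genes using an annotation and rules for ambiguous reads. Roughly,

assigned reads = the gene's own reads − reads missed + reads credited from elsewhere.

The last two terms depend on the pipeline and vary between biopsies. Among thousands of reads, ten disputed ones hardly matter. Among fifteen, they can rival the biological differences and reorder the patients. A different logarithm or pseudocount preserves that order, so it repairs nothing.

A Cox model treats the table as given, and its interval leaves out this dependence. To see it, one must vary the processing while holding everything else fixed. The steps follow from that.

1. Obtain a second, separately processed quantification, here by running the reads through another standard pipeline. Log each source only once.
2. Name the primary source before examining graft outcomes, so that results cannot guide the choice.
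3. Match by recipient and biopsy, keeping only recipients present in both.
4. Measure agreement with Spearman and Pearson correlations and the fraction on the same side of the median. Chance gives about half.
5. Because the scales differ, compute z = (x − mean)/SD for each source within the matched recipients.
6. Fit h(t) = h₀(t) exp(βz + covariate terms) to each, with identical recipients and covariates. If a covariate violates proportional hazards, stratify both fits alike.
7. Report both values of exp(β), the hazard ratio per standard deviation, with intervals, agreement statistics, pipelines and versions.

Similar directions and sizes indicate robustness to the processing tested. If conclusions differ, retain the primary estimate and call it processing-sensitive, although significance in only one fit does not establish a statistical difference. The comparison cannot identify the more accurate pipeline, and replication needs new recipients.

Direct evidence for the problem is narrow and comes from tumor data. Step 4 shows how far it extends to these biopsies.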